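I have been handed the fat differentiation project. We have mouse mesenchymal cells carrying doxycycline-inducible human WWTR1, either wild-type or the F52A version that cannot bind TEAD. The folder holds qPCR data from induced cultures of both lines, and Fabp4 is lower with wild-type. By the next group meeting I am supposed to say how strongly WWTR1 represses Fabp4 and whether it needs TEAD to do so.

I could divide wild-type by F52A, but that assumes F52A leaves Fabp4 alone, and it still has its other interaction domains. In virus-positive Merkel cell carcinoma cells, TEAD-binding-defective WWTR1 and YAP1 can raise T antigen expression while the wild-type proteins lower it. That may not carry over to mouse cells with their own WWTR1, so I have to measure it. Any rise with my mutant would be counted as extra repression.

I need inducible GFP in the same vector, and then a fresh run of all three lines with and without doxycycline. I will check that only wild-type induces Ccn1, although flat Ccn1 cannot prove F52A inert.

For each line, I will calculate L = log2(induced/uninduced). Then I will report W = L(wild-type) − L(GFP) and M = L(F52A) − L(GFP), each with a two-sided test.

Negative W with zero or positive M would support TEAD-dependent repression. Similar drops would suggest a TEAD-independent effect or overexpression stress. The number for group meeting is W, and the existing folder cannot supply it.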